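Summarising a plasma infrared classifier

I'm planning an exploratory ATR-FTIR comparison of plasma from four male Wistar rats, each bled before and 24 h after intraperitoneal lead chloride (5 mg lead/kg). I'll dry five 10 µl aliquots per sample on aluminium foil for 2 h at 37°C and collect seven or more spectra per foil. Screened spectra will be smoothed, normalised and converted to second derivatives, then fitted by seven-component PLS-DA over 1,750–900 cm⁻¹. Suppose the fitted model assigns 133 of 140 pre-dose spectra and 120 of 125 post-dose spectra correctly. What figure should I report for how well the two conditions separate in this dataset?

The counts give 133/140, or 95.0%, before dosing and 120/125, or 96.0%, afterwards. Together that is 253/265, or 95.5%, against about 53% from always choosing the larger class.

Individual rats' quirks could masquerade as treatment if different animals made up the two groups. Here every rat contributes to both, so stable individual differences largely cancel. Screening would have to remove most of one animal's spectra from one condition to undo that pairing, and the classes differ by only 15 spectra, against at least 35 collected per sample.

Model capacity matters more. Seven components are few beside 265 spectra, but those spectra come from eight plasma samples, whose means span at most seven dimensions. The model could therefore exploit differences peculiar to each bleed. This limits claims about new animals or about lead as the cause, although the figure still describes the fit to these spectra.

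Report 95.5% apparent classification accuracy (253/265 spectra), with 96.0% sensitivity and 95.0% specificity for the post-dose condition. State that it is the training fit of a seven-component PLS-DA model to paired samples from four rats. Any predictive claim would need a separate figure, obtained by leaving out one whole rat at a time.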